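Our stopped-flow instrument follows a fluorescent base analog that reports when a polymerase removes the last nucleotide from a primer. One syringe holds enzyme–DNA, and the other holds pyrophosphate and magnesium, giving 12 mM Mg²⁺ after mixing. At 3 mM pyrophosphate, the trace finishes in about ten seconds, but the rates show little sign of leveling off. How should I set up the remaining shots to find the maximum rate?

The natural move is to add more pyrophosphate to the magnesium syringe, but above roughly 5 mM it will precipitate while waiting. Move it to the enzyme–DNA syringe, keep that metal-free, and confirm that it does not bind there. Each shot then gives about 30 seconds before precipitation, letting you reach 10–12 mM. That timing is approximate, so check it by light scattering. Fit the observed rates directly to a hyperbola. When a step slower than chemistry sets the pace, scaling by calculated magnesium occupancy predicts a collapse that need not happen.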